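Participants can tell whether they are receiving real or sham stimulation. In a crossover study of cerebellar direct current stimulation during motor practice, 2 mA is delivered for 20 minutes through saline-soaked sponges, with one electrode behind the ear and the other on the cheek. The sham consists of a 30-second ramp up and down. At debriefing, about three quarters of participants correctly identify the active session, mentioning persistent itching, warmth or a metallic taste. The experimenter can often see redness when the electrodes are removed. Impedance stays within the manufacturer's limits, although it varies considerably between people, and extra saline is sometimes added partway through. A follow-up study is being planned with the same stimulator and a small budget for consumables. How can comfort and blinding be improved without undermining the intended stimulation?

Your best bet is topical anaesthetic in both sessions, standardized electrode preparation and a separate, blinded assessor. A brief ramp often fails to mask 2 mA, especially when people can compare sessions.

1. Numb both sites. With ethics approval and allergy screening, apply 4% lidocaine or lidocaine/prilocaine cream to intact skin for 20 to 30 minutes, then clean it off. This reduces itching but won't remove taste. It can also mask a developing burn, so inspect the skin before and afterwards.

2. Standardize contact. Start with about 6 mL of saline per side of a 35 cm² sponge, adjusting until it is wet without dripping, and use consistent strap tension. Top-ups change the contact area and provide a cue. If sponges dry out, use rubber electrodes with a thick, even layer of conductive paste, if the manufacturer permits.

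3. Enlarge the cheek electrode, for example from 25 to 35 or 50 cm², to lower current density. A mint in both sessions may help mask taste. Moving the return to the shoulder should reduce taste further, but changes the cerebellar field, so model it first.

4. Match the cues. Use identical 30-second ramps, add a second sham ramp at the end if the device allows, and explain that sensations may persist or fade in either session.

5. Hide the redness. Have someone uninvolved in testing run the stimulator and remove the electrodes, keep mirrors away, and separate sessions by at least a week.

Pilot the package in 10 to 12 people new to stimulation, collecting sensation ratings, guesses and confidence. That will expose a gross failure, though it cannot prove blinding. In the main study, ask for guesses only after both sessions.

If people can still tell, use an active control. Reversed polarity matches sensation well but tests polarity specificity, while a control site tests anatomical specificity. If you need an inactive comparison, parallel groups prevent direct comparison at the cost of more participants.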